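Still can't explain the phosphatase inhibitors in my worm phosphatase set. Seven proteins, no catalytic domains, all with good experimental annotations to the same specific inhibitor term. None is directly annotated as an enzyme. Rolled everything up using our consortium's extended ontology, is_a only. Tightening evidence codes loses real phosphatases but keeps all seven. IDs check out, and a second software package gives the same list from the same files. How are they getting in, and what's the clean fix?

My best bet is a faulty is_a link in the consortium ontology that puts the inhibitor term, or one of its parents, under phosphatase activity. Standard GO keeps regulators in a separate branch. Evidence codes support only the link between protein and term, so a bad link between terms would survive evidence filtering and affect both packages alike.

Rerun the same direct annotations against the matching official go-basic.obo, using is_a only. Previously propagated annotations may already carry the error. If the seven disappear, trace the path from their term to phosphatase activity (GO:0016791) in the extended file, for example with all_simple_paths in igraph, and find the link that official GO lacks.

- If it was entered by hand, remove it or restore the intended regulatory relation.
- If it appears only in the built release, look for a conversion that turned negatively_regulates into is_a, or a logical definition that makes the reasoner classify inhibitors as enzymes. Fix that source, or the link will return at the next build.

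If the seven persist with official GO, check your starting terms for phosphatase regulator activity, which a name search could have picked up. If those are clean, trace the path there too, since official releases can also contain faulty links.

Send the maintainers the offending path, and use official GO or a documented local patch meanwhile. The simplest patch is to drop the misplaced term and its descendants from your allowed terms before collecting proteins. Restore your original evidence codes and compare the full lists, since the same fault may affect other enzyme sets. Avoid subtracting every protein annotated as an inhibitor, because a protein can legitimately have both activities.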